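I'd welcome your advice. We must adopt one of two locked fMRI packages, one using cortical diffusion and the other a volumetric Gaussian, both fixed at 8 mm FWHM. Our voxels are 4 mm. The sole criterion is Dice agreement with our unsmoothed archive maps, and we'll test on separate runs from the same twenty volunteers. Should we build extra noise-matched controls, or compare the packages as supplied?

Many would worry that the reference contains the test data, but your runs are separate.

A subtler issue is that a score can reward something incidental, which misleads when you use it to name a cause. Calling a lookalike picture "new", for instance, gets scored as noticing a change even when the original was forgotten. Likewise, cortical diffusion averages fewer of these coarse voxels at equal FWHM, and may gain Dice by smoothing less.

That may well happen here, but it cannot change your choice. Agreement is your only criterion, and neither package can be adjusted. Even if a narrower Gaussian did equally well, you could not adopt it. Compare the packages as supplied, calculate the paired Dice difference across volunteers, and take the one that agrees better with your archive.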